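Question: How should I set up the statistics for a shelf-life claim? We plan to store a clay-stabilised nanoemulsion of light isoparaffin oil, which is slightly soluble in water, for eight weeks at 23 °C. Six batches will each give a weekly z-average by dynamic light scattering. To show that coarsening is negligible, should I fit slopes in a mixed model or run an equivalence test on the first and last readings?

Best answer: Both analyses start after each sample has been collapsed into one value. Whatever is lost at that stage, such as a widening spread or a new subgroup, is beyond the reach of any later test. You can prove that two averages are equivalent while the populations behind them differ.

Here you could obtain a tight confidence interval around zero and attach it to an emulsion that is ageing. In copolymer-stabilised n-dodecane nanoemulsions, weeks of broadening can leave the z-average almost untouched. The evidence covers only a few related systems and the cause is open, so clay may behave differently, but a particle shell around a slightly soluble oil is reason enough to check.

Change the response variable before choosing the test, because equivalent z-averages would not demonstrate negligible coarsening. Obtain volume-weighted distributions from a method that separates by size, such as analytical centrifugation, at the start and every week. Make the distribution's standard deviation your primary response, with mean diameter second, and inspect the overlays for a coarse tail or extra population. Then set your margins in advance and run the equivalence test on the changes within each batch, treating the six batches as your replicates. Make the claim only if width and mean both pass and no new population appears.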